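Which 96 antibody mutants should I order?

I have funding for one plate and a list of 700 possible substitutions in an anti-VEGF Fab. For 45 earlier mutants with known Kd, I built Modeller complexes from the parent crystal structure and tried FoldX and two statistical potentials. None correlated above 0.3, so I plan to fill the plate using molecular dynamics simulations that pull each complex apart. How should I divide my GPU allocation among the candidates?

Hold off on the simulations, which cost far more and may rank no better. You have only shown that those scores perform poorly on Modeller structures. They may work considerably better with another builder, and that would change which mutants you buy. Extra Modeller models would not remove errors that they all share.

Return to your 45 mutants and the parent, reserving some mutants for validation. Make about 20 models apiece with both Rosetta and Modeller, from one template and with identical minimization afterward. Run the three scores with their own preparation steps, average per mutant, and correlate against RT ln Kd. Bootstrap the mutants to compare the six combinations, then check the best on the reserved set. That check matters because the builder effect has not been established across many antibodies.

If a combination holds up, process all 700 candidates with exactly that builder and score. Fill the plate with well-ranked substitutions spread over different positions and residue types, since many individual predictions will still be wrong. Reconsider simulations if none holds up.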